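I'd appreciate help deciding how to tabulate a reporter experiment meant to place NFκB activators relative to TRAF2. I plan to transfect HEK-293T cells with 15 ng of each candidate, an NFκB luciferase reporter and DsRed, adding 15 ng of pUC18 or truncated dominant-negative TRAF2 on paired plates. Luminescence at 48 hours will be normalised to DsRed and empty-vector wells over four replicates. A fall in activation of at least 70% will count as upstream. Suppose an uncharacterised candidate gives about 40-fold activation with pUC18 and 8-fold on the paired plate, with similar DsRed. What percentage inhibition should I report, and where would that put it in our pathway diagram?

I get 1 − 8/40, or 80% inhibition. Subtracting the onefold baseline gives 32/39, about 82%, so either convention clears the threshold.

I wonder first about pUC18, which matches DNA mass but lacks a mammalian promoter. The TRAF2 plasmid could compete for expression machinery and lower candidate production. However, 15 ng is a small dose, and a fivefold general suppression should show in DsRed, which is unchanged.

Then I consider whether truncated TRAF2 also blocks TRAF6. Overexpressed fragments can sequester shared partners, but these two TRAFs recognise different receptor motifs, and dominant-negative TRAF2 generally spares TRAF6-dependent IL-1 signalling. Cross-inhibition would have to remove most of the response to mislead me, which seems unlikely at this modest, equal plasmid dose. The fragment can also displace close relatives from TRAF2 docking sites, so I would treat the placement as functional, without claiming direct binding.

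I would report 80% inhibition, from 40-fold to 8-fold, and draw the candidate upstream of TRAF2, labelled as sensitive to dominant-negative TRAF2. The remaining activation could simply reflect incomplete blockade, so I would not add a second branch for it.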